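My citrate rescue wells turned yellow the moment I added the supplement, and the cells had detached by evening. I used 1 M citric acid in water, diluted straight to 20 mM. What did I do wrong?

You used the free acid without neutralising it. Citric acid has three acidic protons, so 20 mM overwhelms the medium's buffer. The instant yellow was phenol red reporting that drop, and acid shock most likely killed the cells.

1. Neutralise the stock. Bring citric acid to pH 7.4 with NaOH, which takes nearly three equivalents, or use trisodium citrate and adjust its pH. Make it 0.5 M and filter sterilise.
2. Lower the dose. Even neutral citrate chelates calcium and magnesium, so 20 mM could still detach cells. Try 0.25, 0.5, 1 and 2 mM on spare wells, favouring the low end in low-calcium medium.
3. Premix it into medium. Equilibrate for 30 to 60 minutes in the incubator and confirm pH 7.2 to 7.4 before feeding.
4. Include citrate alone and a sodium control, using 3 mM NaCl per 1 mM trisodium citrate.

Check attachment that evening and at 48 hours. If cells lift at normal pH, suspect chelation and reduce the dose or restore some calcium. Restart with fresh cultures, since any survivors will be unreliable.

Many cells import citrate poorly, so a failed rescue would be inconclusive. If your aim is to restore acetyl-CoA, sodium acetate at 1 to 5 mM is usually easier. If your readout is airway differentiation, either supplement at 5 mM can suppress it even at normal pH and so hide a rescue. This may not hold in your cultures, so check markers with the supplement alone and lower the dose if they fall.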